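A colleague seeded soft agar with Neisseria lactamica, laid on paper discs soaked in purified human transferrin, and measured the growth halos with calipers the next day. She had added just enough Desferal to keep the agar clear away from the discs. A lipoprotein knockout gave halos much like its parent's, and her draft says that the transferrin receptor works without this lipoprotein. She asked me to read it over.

Setting Desferal by background clearance is customary, but it can leave cells able to grow around the disc without any receptor, probably on iron released from transferrin. Her halos therefore cannot yet support the claim. She should titrate Desferal upward in this overlay with the parent and a tbpA receptor deletion, keeping the concentrations where only the parent forms a strong halo. She should then retest her knockout beside that deletion at the lowest and highest of these. Both matter, because a merely helpful gene can appear indispensable at the highest.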